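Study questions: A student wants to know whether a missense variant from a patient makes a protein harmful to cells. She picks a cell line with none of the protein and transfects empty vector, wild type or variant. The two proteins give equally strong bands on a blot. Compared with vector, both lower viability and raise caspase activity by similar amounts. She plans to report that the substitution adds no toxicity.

**1. What else determines these readings?**

A transfected protein acts on top of whatever the cell already makes, and a line lacking that protein may still express a paralog that does the same job. Their combined activity may make even wild type toxic. A harmful variant then looks no worse, so the student's tie does not show that hers is benign.

**2. What experiment should she run?**

She should compare all three plasmids with and without paralog knockdown.

- Identify paralogs that share the protein's function or bind it. Measure them in the host and, if possible, disease-relevant cells. Target those abundant in the host, and skip knockdown if none is appreciably expressed.
- Give control or paralog siRNA at a dose that leaves vector cells healthy.
- After 24 hours, transfect each group with vector, wild type or variant, making six conditions. Leave overnight and allow 24 hours of recovery.
- Measure viability and caspase activation. Blot parallel wells for depletion and matched expression.
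- Divide each reading by that of vector given the same siRNA. Across independent experiments, test the construct-by-siRNA interaction, which asks whether knockdown changes the gap between variant and wild type.
- Repeat with a second siRNA.

**3. How should she interpret the outcome?**

If knockdown returns wild type to baseline while the variant stays toxic, that supports a toxic gain of function, because an inactive protein should resemble vector. If both stay toxic, she should check depletion and titrate expression before concluding anything.

The evidence for such masking is narrow, and excess combined activity is an unproven explanation. She should confirm any finding at endogenous expression by comparing patient cells with corrected controls and testing whether lowering the variant rescues them.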